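Anyone fitting X-ray data from preserved muscle would naturally look for peaks where fresh tissue gives them. After embedding in Technovit 9100 resin, that search can fail twice: filament peaks move, and collagen peaks vanish for reasons still unexplained. A single preparation can distort different parts of a specimen in different ways.

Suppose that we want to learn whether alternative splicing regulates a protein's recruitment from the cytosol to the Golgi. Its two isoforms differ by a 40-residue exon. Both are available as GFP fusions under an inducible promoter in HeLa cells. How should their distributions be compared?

As with muscle, we want a native property that preservation might rewrite unevenly. Instead of filaments and collagen we have attached and unattached molecules, and instead of resin, fixative and detergent. A weakly recruited isoform can look fully targeted after these treatments, probably because unattached molecules escape. Real attachment can also be lost. We could therefore miss regulation or invent it.

Shifted X-ray peaks can be refitted, but analysis cannot recover protein that has left the cell. Measure the Golgi's share of fluorescence in living cells before declaring the exon necessary or irrelevant. Induce both isoforms to near-endogenous levels, label the Golgi with BODIPY TR ceramide, and image 20–30 cells each at 37°C without saturation. Divide background-corrected GFP within the dye's outline by the cell's total. The artefacts are not seen consistently across laboratories, so check each isoform after processing too, even if a control mutant disperses convincingly.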